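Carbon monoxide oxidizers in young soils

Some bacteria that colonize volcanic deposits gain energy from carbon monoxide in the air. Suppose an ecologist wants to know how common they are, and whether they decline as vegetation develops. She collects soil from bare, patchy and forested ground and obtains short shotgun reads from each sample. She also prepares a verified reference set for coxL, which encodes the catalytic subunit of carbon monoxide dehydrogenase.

Verified references cannot guarantee that a short matching read comes from the same enzyme. One gene may therefore overstate prevalence by an order of magnitude, or even fall while true carriers increase. She should measure coxS and coxM alongside coxL, expressing each as hits ÷ length ÷ copies per carrier, relative to the mean hits ÷ length of universal single-copy genes. A conclusion requires agreement in magnitude, source lineages and direction along the gradient. Failing that, she should present every estimate, treating the lower ones with believable taxonomy as the working answer.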